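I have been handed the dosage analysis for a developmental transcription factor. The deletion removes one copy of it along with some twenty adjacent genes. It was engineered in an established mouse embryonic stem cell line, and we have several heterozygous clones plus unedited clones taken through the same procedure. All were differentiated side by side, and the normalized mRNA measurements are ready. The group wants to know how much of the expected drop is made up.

Most people would simply divide the heterozygous mean by the unedited mean, so I am checking whether anything forbids that. In early embryos from mothers carrying a multigene deletion, altered eggs can raise expression and exaggerate compensation, which calls for reciprocal crosses. But this deletion was made in culture, and every clone descends from one line. There is no difference in mothers to separate out. I will take the ordinary ratio R, report 2R − 1 as the fraction made up, and calculate its uncertainty with clones as the replicates.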